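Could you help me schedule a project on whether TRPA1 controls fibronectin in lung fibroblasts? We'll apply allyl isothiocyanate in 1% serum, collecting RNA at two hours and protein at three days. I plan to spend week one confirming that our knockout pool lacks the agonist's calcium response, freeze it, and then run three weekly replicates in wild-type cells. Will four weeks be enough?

Your calendar assumes that a control passed in minutes remains good for days of treatment. During extended contact, though, a compound may affect cells by routes that bypass its receptor.

With the knockout in the freezer, all three replicates could agree and still credit TRPA1 with something it didn't do. For the PIEZO1 agonist Yoda1, slow effects commonly disappear with the channel, yet sometimes partly outlast the loss of the calcium response. That evidence varies by lab, and for your agonist it is only grounds for checking.

Schedule a separate dependence measurement for each endpoint. Put low-passage, genotyped knockout cells and scrambled-guide controls into all three replicates, with several doses and a vehicle for each harvest. Book a calcium assay each week, reaching your highest dose. Analyse RNA and protein separately, testing the genotype-by-treatment interaction matched by experiment.

That may fit into four weeks, but reserve additional time for cloning. A surviving protein response could come from functional cells in the pool, and you would need to reproduce it in validated null clones before reporting off-target activity.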